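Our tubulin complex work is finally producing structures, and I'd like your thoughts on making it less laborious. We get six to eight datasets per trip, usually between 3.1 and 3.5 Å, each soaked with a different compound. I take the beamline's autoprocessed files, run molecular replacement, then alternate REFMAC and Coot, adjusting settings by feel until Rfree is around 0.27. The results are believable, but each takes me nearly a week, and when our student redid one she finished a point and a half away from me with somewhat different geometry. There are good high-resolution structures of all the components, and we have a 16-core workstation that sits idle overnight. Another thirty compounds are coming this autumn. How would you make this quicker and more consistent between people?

I'd build one excellent reference model and run every dataset through one fixed script. Refine your best structure carefully, using ProSMART restraints from the high-resolution components, then remove the ligand and waters.

Have the script match indexing with POINTLESS, copy in one master free set and run DIMPLE, which uses molecular replacement only when needed. Follow with 40 REFMAC cycles using the ProSMART restraints, relaxed around the binding site, then 20 with jelly body (sigma 0.01) instead, so the model settles into each dataset. Use local NCS and automatic weighting, which usually beats tuning by hand. Set MAKE HYDROGEN NO, since riding hydrogens tend to raise Rfree slightly at this resolution. Large complexes may behave differently, so check these choices and the TLS groups once on two or three datasets, with LORESTR as a comparison, then freeze the settings and software version. A whole trip should run overnight in parallel.

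Next morning, inspect the difference maps and only pursue datasets with convincing ligand density. Generate dictionaries with AceDRG, rebuild the pocket and real difference peaks, and check each ligand with a polder map. PanDDA may help with weak binders once you have dozens of isomorphous datasets, though your resolution limits it.

Replace the 0.27 target with a shared stopping rule: Rfree has levelled off, MolProbity is acceptable and no interpretable peaks remain. Your student's difference could easily come from weights, free flags or, in part, hydrogen settings, so both try the script on that dataset first. Collect a DMSO-only soak next trip too, as a control for misleading pocket density.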